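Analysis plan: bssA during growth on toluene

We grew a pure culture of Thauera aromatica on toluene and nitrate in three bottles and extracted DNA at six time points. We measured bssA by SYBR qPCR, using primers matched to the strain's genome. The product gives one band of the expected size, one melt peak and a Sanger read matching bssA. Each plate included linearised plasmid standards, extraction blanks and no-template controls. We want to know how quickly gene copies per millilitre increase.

We will quantify directly from the standard curve. A band and a Sanger read can mislead when broad primers are used on environmental DNA, where many unrelated genes may give products of similar length that all add to the fluorescence. Such counts need deep sequencing and comparison with uncontaminated samples. Here the template is one known genome and the primers match it, so the routine specificity checks are sufficient.

1. Confirm that blanks and no-template controls show no amplification, or amplify well after the lowest standard. Check that each sample has the expected melt peak.
2. Fit Cq = m × log10(copies) + b to the standards. Calculate efficiency as 10^(−1/m) − 1, and accept about 90 to 110%.
3. Test for inhibition by diluting an early and a late extract tenfold. Cq should rise by about 3.3 cycles. If the shift is clearly smaller, dilute or clean the extracts and repeat.
4. Calculate copies per reaction as 10^((Cq − b)/m), using only values within the range of the standards. Average the technical replicates.
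5. Multiply by any dilution factor and by the ratio of elution volume to template volume. Divide by the millilitres of culture extracted.
6. For each bottle, regress the natural logarithm of copies per millilitre on time over the exponential phase. The slope is the rate of increase, and ln(2) divided by the slope is the doubling time.
7. Report the mean and standard deviation across the three bottles.

The results will be presented as bssA copies per millilitre, with the usual note that they are not corrected for extraction losses.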